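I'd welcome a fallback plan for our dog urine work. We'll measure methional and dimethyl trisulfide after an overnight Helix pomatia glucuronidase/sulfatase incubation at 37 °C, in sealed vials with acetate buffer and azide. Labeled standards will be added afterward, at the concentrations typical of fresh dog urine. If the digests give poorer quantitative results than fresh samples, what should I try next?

Most people would blame bacterial growth in warm urine, but your azide should suppress that.

I would look at the standard levels, which are borrowed from samples that skip a reaction step. Such a step can greatly enrich even an unlikely-looking product, because the yield depends on everything else in the sample. If that happens in your digests, you'll be dividing a large analyte peak by a small standard peak and reading beyond your curve. Repeating the same preparation would only use up urine.

Human urine gives about 11-fold more methional and 16-fold more dimethyl trisulfide after this treatment, with no obvious conjugation site and no established explanation. That is only a lead for dogs, so inspect your raw analyte-to-standard ratios. If they exceed 5:1, digest new aliquots from several animals with about fifteen times the standard added afterward. Adjust each compound toward 1:1 from what you find, and keep that mixture solely for digests.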